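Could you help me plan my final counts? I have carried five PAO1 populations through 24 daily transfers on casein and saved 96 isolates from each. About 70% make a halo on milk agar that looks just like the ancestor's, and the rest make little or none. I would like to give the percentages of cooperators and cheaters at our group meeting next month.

Those halos form when LasB cuts casein into fragments. Feeding efficiently on the fragments takes another shared enzyme, the aminopeptidase PaAP. Cells that lose RpoS keep the halo but skimp on PaAP, so your 70% may include many cheaters.

First, stamp all 480 isolates onto ammonium-free M9 agar with 0.5% each of sodium pyruvate and N-acetyl-L-glutamate (NAG), and onto M9 with 0.1% adenosine. Incubate at 37°C beside wild-type, lasR and rpoS strains. Read NAG at 24 hours and adenosine at 48, treating faint growth as failure.

Your provisional cheaters are halo formers that fail NAG, plus isolates that fail both milk and adenosine. Triple positives are cooperators. List those failing only adenosine as intermediates, and repeat anything else.

Then sample every group, including triple positives, because NAG is a lightly tested proxy that can miss partial mutants. Sequence rpoS, lasR and psdR, and run 24-hour casein cultures, both alone and marked at 1:99 with a psdR-matched cooperator. Keep the cheater label where poor solo growth accompanies an advantage in mixture.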